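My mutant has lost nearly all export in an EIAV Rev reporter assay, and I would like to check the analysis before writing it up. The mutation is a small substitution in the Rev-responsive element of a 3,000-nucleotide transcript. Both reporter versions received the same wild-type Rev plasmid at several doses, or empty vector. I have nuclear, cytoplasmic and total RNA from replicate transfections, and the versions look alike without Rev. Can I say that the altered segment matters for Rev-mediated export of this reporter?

Yes, the standard comparison of mutant and parent answers that question.

Lost export is harder to interpret when someone mutates Rev itself to test multimerization. The L95D protein also loses nuclear localization, so it fails even on transcripts that need little multimerization. That experiment calls for L95D with a C-terminal SV40 nuclear localization signal, or for E109K. Your change is in the RNA, and both versions see the same wild-type protein, so you have no mislocalized mutant to rescue. A substitution also leaves transcript length unchanged.

You can therefore analyze the data as usual:

1. Check the fractions with a nuclear and a cytoplasmic marker, since nuclear leakage can pass for export.

2. Confirm that your assay detects the unspliced form of both reporters equally well. For RT-qPCR, keep primers off the substituted segment and use controls without reverse transcriptase to exclude plasmid DNA.

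3. Normalize each sample to a suitable reference, and account for transfection efficiency in the same way throughout.

4. For each reporter, subtract its empty-vector cytoplasmic value from its value with Rev. Divide the mutant's increase by the parent's at each dose, and show the variation among independent transfections.

5. Present nuclear and total RNA as well. Poorly exported RNA can fall in total abundance, probably through nuclear decay, so a cytoplasmic-to-nuclear ratio alone may understate the loss. The similar baselines without Rev argue against a general problem with making the mutant transcript.

6. If the deficit holds across doses, state that the segment is needed for efficient Rev-mediated export of this reporter.

These data do not distinguish a lost protein contact from altered RNA folding, so leave the mechanism open. Your proposed claim does not depend on that distinction, and it needs no new Rev construct.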